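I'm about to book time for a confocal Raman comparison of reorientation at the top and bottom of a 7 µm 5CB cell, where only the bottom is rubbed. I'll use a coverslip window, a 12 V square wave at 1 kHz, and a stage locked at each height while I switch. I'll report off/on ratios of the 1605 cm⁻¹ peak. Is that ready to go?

People usually ask about ions screening the field, but your kilohertz drive takes care of that.

My concern is that you are switching the very material you look through. A ratio cancels detection efficiency only if the treatment leaves it alone. Cell biologists meet this when anti-androgen drugs brighten a viability assay without adding cells, seemingly by increasing dye conversion per cell.

Locking the stage doesn't lock the focus, because switching changes the refractive index. Whichever depth loses more signal will seem to reorient more, and you could wrongly credit the different surfaces.

Before running, add the polarisation-insensitive 5CB band at 625 cm⁻¹, with enough exposure to measure it well. Polarise along the rubbing, and normalise every 1605 cm⁻¹ peak to that band in the same spectrum. Report off/on ratios of the normalised values, and claim a depth difference only if it exceeds their uncertainty.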